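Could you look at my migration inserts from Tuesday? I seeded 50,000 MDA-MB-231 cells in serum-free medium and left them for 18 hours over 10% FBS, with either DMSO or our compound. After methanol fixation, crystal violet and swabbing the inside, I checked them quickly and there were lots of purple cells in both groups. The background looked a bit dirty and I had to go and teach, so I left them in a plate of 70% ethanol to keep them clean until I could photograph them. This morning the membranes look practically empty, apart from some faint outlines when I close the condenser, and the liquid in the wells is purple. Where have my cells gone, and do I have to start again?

Your cells are almost certainly still there. Ethanol dissolves crystal violet, which explains the purple liquid, and the faint outlines are your fixed, destained cells. You shouldn't need to start again.

Rinse the inserts in water, restain in 0.1 to 0.5% crystal violet for 15 to 20 minutes, then dip in water until it runs clear. Try one first, then treat both groups identically. Clean the inside with a damp swab, leaving the underside untouched, and air dry before photographing. If the background is still dirty, filter the stain or count nuclei with DAPI instead. Only repeat the experiment if DAPI also shows bare membranes.

Next time, store them dry and in the dark, where they will keep for weeks.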